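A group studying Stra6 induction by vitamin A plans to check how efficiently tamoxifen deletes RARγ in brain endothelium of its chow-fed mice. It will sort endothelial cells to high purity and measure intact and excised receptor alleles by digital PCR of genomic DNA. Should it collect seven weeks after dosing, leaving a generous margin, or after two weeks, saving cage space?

Dilution by other brain cells is the obvious concern, but the sorting deals with that.

The plan does interrupt a pathway that has long been active, and the products of past activity can outlive the interruption. Even brief histories can matter: yeast washed without sugar responds less to a subsequent dose of azide, for reasons unknown. Here chow will have induced Stra6, which can remain for weeks after its receptor is deleted. Anyone judging by Stra6 staining might conclude that deletion had failed or that the receptor was unnecessary.

This group, however, is counting alleles. Lingering Stra6 cannot restore an excised stretch of DNA, so it cannot change the answer. Choose the two-week collection, by which time recombination has had ample opportunity, and keep the ordinary diet. Report excised copies as a fraction of excised plus intact copies for each mouse.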